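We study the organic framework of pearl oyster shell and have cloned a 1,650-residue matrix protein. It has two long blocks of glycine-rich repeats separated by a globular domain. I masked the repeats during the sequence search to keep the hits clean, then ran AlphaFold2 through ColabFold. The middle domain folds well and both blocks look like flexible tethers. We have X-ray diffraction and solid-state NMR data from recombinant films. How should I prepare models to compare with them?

Rebuild the alignments before treating either block as a tether. Masking deprived the repeats of aligned sequences, and AlphaFold2 tends to return coil in that situation. Simply unmasking may not help, because ColabFold's MMseqs2 search can miss such regions too. Jackhmmer can retrieve hundreds of times as many sequences, and a reproducible fold may then appear.

**Prepare the queries.** Cut the chain into pieces shorter than about 1,000 residues, with each domain intact and all masking removed.

**Search twice.** Make a default MMseqs2 alignment for each piece as a baseline. Then pool Jackhmmer hits from UniRef90, small BFD and MGnify. Try at least 20% identity and 50% query coverage as starting filters, lowering coverage if homologues of the middle domain disappear.

**Check where the hits fall.** For both alignments, count the sequences without a gap in each column. You need greater depth within the repeat blocks themselves, which the total sequence count cannot show.

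**Predict and compare.** Generate five models per piece with eight ensemble passes, followed by Amber relaxation. Ensemble passes resample the alignment, so raising the recycle count is no substitute. Look for the same topology across models, fresh runs and both blocks. A recurring fold deserves testing even with pLDDT near 50, although its fine details are unreliable.

**Test against the films.** Simulate diffraction and predict chemical shifts, then compare them with your measurements. Check interstrand distances against NOE contacts and dimensions against electron microscopy if you obtain those data for the relevant state. Agreement with films would not establish the structure within shell.

**Report both outcomes.** Give each domain's depth and pLDDT under each search, and say if the fold depends on the alignment. Experience with this approach is limited. Hits may reflect composition alone, predicted solenoids can be artefacts, and your blocks may really be disordered.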